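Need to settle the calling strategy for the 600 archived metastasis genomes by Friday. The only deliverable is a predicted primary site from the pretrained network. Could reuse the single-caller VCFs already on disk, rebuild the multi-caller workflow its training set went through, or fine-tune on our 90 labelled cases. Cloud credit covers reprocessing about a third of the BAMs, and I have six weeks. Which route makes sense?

I'd reuse the existing VCFs, provided they pass a test on your 90 labelled cases. These networks mostly read regional mutation density and substitution spectra, which usually tolerate a change of caller if the calls are well filtered. Rebuilding would leave you with two differently processed groups, and 90 cases are more useful for testing than for fine-tuning.

Before Friday, match the model's genome build, chromosome naming and input normalisation, keep only PASS somatic calls, and run the 90, assuming they were called like the rest. Fix your acceptance threshold first, using published accuracy on external metastases if available, and score tumour types the network doesn't know separately. Around 80% accuracy, your uncertainty will be about eight points either way.

If they pass, run all 600 and report the top three sites with scores, flagging low-purity and low-confidence cases. If they fall short, inspect the errors for germline leakage, oxidation or formalin artefacts, since refiltering is nearly free. One recurring artefact can cause most of the loss by pushing predictions the same way, so look for a substitution class inflated across tumour types relative to the training spectra, especially in guanine runs. Remove it in that context alone and rescore. If that helps on held-out cases too, add the rule to your full filters.

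Should that fail, put 20 to 30 labelled BAMs, mixing right and wrong predictions, through the original workflow. If that rescues the errors, use the paired calls to tune your filters and spend the remaining credit on the least confident cases. Fine-tuning is the last resort, limited to the final layer and cross-validated.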